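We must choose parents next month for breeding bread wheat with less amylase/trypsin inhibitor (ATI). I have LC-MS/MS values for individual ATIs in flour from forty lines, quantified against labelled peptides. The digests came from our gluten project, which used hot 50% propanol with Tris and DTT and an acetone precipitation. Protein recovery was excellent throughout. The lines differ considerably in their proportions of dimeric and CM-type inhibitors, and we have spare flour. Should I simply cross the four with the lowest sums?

Verify the ranking before crossing. Your preparation tends to give lower ATI totals than gentle bicarbonate extraction, even with excellent protein recovery. It particularly under-recovers dimeric 0.19 and 0.53, along with WASI, while CM types come out about the same. A line rich in dimers could therefore look deceptively good. Labelled peptides will not fix this, and neither will one multiplier, because the shortfall depends on composition.

1. Give 50 mg of spare flour two 30-minute extractions at room temperature, each in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8.
2. Vacuum-dry the combined supernatants and dissolve them in 1:1 Tris (pH 8.5) and 1-propanol. Add standards, reduce, alkylate, dry and trypsinise overnight.
3. Begin with replicates of dimer-rich and CM-rich lines under both workflows, comparing every ATI. Results elsewhere are inconsistent, so you need this check.
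4. If the difference holds, remeasure all forty. Calculate mg/g as whole-extract nanomoles × kDa ÷ milligrams of flour.

Select on the verified sums, and examine ATI per total protein so that you do not merely choose low-protein parents.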